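When a response reaches its maximum long before the underlying activity does, large differences in that activity become hard to see.

Honeybees trained on an odour blend may extend their mouthparts equally often to every ingredient, although they have learnt one best. A strong smell probably triggers the response even from a weak memory. Diluting the test odours exposes the inequality.

Cells carrying the spontaneously active receptor US28 keep roughly half their signalling after a tenfold cut in the protein, probably because a small amount nearly fills the pathway's capacity. In both cases, a little does almost as well as a lot. Users of our insect facility should bear this in mind.

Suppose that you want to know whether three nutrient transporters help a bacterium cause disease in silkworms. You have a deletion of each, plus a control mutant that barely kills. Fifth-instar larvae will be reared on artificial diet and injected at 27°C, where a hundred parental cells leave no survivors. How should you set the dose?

An inoculum that always kills is like the undiluted odour, and a mutant's residual virulence is like the last tenth of the receptor. Together they may yield a normal survival curve, so that a useful transporter appears unnecessary. Your control offers no protection, because an assay can register a near-total defect while missing a moderate one.

In fruit flies, a mutant can match its parent at 30 cells and be attenuated at 10, probably because the higher dose swamps host defences. Silkworms need their own calibration. Reduce the parental dose threefold at a time, and locate about 90–95% mortality. Test every strain there and one step higher, aiming for over 50 larvae per group. Verify doses by plating, and observe well past the usual killing period. Report time to death and final survival at both doses before describing any transporter as dispensable.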